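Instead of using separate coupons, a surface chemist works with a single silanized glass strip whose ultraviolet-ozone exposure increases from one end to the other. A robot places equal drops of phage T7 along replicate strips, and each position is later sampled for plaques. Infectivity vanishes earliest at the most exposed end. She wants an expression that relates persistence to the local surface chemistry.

Each count comes from a drop of concentration C and volume V drying over a footprint A(x), which widens as exposure makes position x more wettable. The deposit's density is therefore D(x) = CV/A(x). Survival time rises with density, so T(x) = f(D(x), chemistry at x). Equal drops change both arguments together, and could produce this trend through spreading alone. To hold D at a target D₀, photograph the footprints and dispense C(x) = D₀A(x)/V. Any remaining trend suggests another surface effect, although doses and drying times still differ and must be reported.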